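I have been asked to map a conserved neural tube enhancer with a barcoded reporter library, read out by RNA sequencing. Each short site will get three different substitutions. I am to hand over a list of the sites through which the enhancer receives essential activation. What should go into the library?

My first instinct is to list every site whose substitutions silence the reporter. But substitutions can silence an enhancer that works without that whole region, probably because the damaged stretch disables the remainder. I therefore need regional deletions alongside, remembering that internal ones shift spacing. Where a deletion stays active, I'll invert the region with and without a substitution, looking for rescue. Deletion might also remove an activator site and its opposing repressor together, so I'll mutate neighbors alone and with the substitution before dismissing activation. The deletions go into my first order.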